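A little digitonin, a detergent, can change your whole opinion of a transporter. Try chemically modifying a site that faces the cytoplasm, and binding may fall only partway, even with abundant reagent. Add enough detergent and the same reagent abolishes binding. The membrane was rationing it.

Now picture infected catheter tubing under a mouse's skin. An antibiotic may leave bacterial counts untouched in whole tubes, yet lower them in tubes slit open, probably because host tissue clogs the whole ones. In each case, we know the dose given and merely assume the dose received.

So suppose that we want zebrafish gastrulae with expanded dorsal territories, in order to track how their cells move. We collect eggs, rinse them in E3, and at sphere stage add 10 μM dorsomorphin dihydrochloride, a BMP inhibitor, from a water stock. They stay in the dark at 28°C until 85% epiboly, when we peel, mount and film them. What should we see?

Notice that the specimen stays wrapped throughout exposure. Wrappings can slow entry enough to make a susceptible target look resistant. The chorion is our membrane, or our clogged tube, and cell movement is our readout. Expect movies closer to normal than we intended, which might persuade us that BMP hardly influences migration.

Analogy alone couldn't tell you that, since many small molecules cross chorions. But one laboratory reports much weaker dorsalization with this salt in intact embryos, probably from limited access. So move the peeling ahead of the drug. At 3 hours, put both groups in 0.5 mg/mL pronase until the first chorions collapse. Wash three times, keep the embryos submerged over thin agarose, and dose at sphere. Then you can expect moderate dorsalization.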